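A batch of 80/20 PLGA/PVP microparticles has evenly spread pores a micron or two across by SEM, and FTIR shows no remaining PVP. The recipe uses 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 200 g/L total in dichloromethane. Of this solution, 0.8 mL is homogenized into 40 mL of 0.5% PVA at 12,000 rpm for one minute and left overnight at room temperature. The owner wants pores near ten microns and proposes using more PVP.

A hasty diagnosis would blame the oil volume and change a setting that is already right. To see why, follow how a pore forms.

A pore is the space left when a PVP domain washes out. Its size therefore depends on how much PVP is supplied and on what happens to it while the droplet hardens. Plausibly, though this is untested, fast hardening traps tiny domains and slow hardening lets PVP escape. That would explain why this blend gives fine pores near 1% oil to water, and small pores or none at 3% and beyond. The best range is 2–2.5%, a little above dichloromethane saturation.

Here the ratio is 0.8/40 = 2%, the polymers and processing are those for which the range applies, and the pores are already micron-scale. The remaining variable is the PVP supply, so the proposal stands.

Keep both volumes and the 200 g/L total, and step from 70/30 to 40/60 PLGA/PVP. Expect pores to grow from several microns to about ten or more. Choose the blend by SEM of several particles, and repeat the FTIR check.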